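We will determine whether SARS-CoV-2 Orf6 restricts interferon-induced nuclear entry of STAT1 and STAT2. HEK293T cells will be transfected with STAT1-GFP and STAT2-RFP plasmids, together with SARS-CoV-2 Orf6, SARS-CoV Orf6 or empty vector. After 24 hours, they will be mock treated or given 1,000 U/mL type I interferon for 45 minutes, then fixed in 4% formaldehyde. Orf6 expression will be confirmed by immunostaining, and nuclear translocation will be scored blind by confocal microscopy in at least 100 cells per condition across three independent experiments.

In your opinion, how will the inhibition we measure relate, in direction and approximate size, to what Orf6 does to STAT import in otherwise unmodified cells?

Type I interferon triggers phosphorylation of STAT1 and STAT2, which pair and enter the nucleus using importin-α5 and importin-β1. Orf6 acts at the nuclear pore, binding Nup98-Rae1 and impeding passage of this cargo.

Fluorescent tags and overexpression could mislead if they forced the STATs onto a different import route or prevented their response to interferon. However, native STAT dimers are already far too large to diffuse efficiently through the pore, so tagged and untagged forms depend on the same carriers. The same reporters are also present in the empty-vector cells, where interferon-induced entry will confirm that they work. A defect caused by the tags alone could not produce an Orf6-specific block.

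The measured inhibition should therefore match the effect on native STATs in direction and be broadly similar in size at comparable Orf6 levels. I expect most responsive control cells to show nuclear STATs at 45 minutes, and most cells staining positive for either Orf6 to retain them in the cytoplasm. The design is suitable for the question.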